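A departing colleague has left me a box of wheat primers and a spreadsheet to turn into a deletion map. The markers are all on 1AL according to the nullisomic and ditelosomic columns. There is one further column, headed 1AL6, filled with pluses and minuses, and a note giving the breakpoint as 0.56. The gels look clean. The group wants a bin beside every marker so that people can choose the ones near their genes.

What does a plus actually tell me? It says the sequence exists somewhere in that plant, while 0.56 describes a chromosome seen under a microscope. In 1AL6 these disagree, since it carries some markers that the longer arm of 1AL3 (0.61) has lost. Translocation is a possible explanation, but it is unconfirmed. Reading plus as proximal would be wrong, so I will relabel those entries "1AL, bin unresolved". The minuses support a distal position, though not a sub-bin of their own.

I need to order 1AL3 and 1AL1 (0.17) and rescore everything, with several known distal markers from different places. Then I will sort the columns by breakpoint and look for any minus that turns into a plus as the arm gets shorter. A line that does this repeatedly cannot mark a boundary. With so little evidence on 1AL6, I want to see this for our own stock.

If 1AL1 and 1AL3 nest, two pluses mean centromere–0.17, a plus in 1AL3 alone means 0.17–0.61, and two minuses mean 0.61–1.00. Finally, I will check for rough agreement with linkage positions.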